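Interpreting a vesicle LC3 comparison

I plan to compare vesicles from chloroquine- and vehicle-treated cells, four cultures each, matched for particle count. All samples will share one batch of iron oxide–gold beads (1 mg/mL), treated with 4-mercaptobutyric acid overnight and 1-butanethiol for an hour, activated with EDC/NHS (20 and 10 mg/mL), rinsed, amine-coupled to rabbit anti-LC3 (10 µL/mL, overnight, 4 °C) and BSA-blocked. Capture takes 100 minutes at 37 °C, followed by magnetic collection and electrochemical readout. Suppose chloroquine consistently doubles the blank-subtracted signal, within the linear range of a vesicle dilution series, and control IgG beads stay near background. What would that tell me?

Your signal depends on material that anti-LC3 can reach and the beads can carry to the electrode. Random amine coupling probably disables some antibody, but both groups share the batch, and the working dilution series shows that enough remains active. That costs sensitivity without creating a twofold difference.

Could you get this result with no extra vesicle LC3? General stickiness should also show on the IgG beads, and it doesn't. Free LC3 or debris from chloroquine-injured cells would pass that control, but it would have to survive vesicle isolation and contribute about as much as the entire vehicle signal. That is unlikely with washed vesicles from healthy cultures, though worth revisiting if viability falls. Chloroquine also blocks lysosomal turnover and promotes LC3 lipidation, so a real increase is expected.

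I'd read this as chloroquine producing about twice as much accessible, vesicle-associated LC3 signal for the same number of particles. That could mean a larger LC3-positive fraction, more LC3 on each positive vesicle, or both. Convert through the dilution curve before quoting a fold change in amount, particularly if its axis is logarithmic. Because you matched particle counts, the result describes vesicle composition, and doesn't measure release per cell or autophagic flux.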